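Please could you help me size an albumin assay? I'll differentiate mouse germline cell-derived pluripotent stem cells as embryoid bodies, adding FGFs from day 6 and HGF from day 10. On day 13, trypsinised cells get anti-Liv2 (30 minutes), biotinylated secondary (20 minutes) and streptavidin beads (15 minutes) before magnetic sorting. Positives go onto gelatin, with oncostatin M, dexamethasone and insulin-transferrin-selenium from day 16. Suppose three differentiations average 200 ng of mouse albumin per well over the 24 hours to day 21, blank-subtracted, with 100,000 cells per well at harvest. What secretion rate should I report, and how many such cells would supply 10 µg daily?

Let's start with one well. We have 200 ng, or 200,000 pg, from 100,000 cells in one day, which gives 2 pg per cell per day.

Could trypsin, roughly an hour of labelling and the magnet have changed the cells? They could cost us some viability and surface proteins, but we measure eight days later, ample time for those proteins to be replaced. More importantly, our rate comes from the sorted cells themselves. Even a lasting effect is already included, and would matter only if we applied the figure to unsorted cultures.

Could the albumin come from the medium? A mouse-specific assay with a matched medium blank deals with bovine albumin, and fresh medium at the start of the 24 hours excludes earlier accumulation. Our denominator could also drift if cells divide during collection, but even 20% growth would make the harvest-based rate only about 10% low, and maturing cultures are unlikely to be growing much faster.

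So we report 2 pg per cell per day, equivalently 2 µg per million cells per 24 hours, for Liv2-sorted cultures at day 21, normalised to harvest count and with the spread across the three differentiations. Supplying 10 µg daily takes 5 million such cells, or 50 equivalent wells under the same conditions. That means cells present at day 21, so we work back through our sorting and plating yields to size the starting culture.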